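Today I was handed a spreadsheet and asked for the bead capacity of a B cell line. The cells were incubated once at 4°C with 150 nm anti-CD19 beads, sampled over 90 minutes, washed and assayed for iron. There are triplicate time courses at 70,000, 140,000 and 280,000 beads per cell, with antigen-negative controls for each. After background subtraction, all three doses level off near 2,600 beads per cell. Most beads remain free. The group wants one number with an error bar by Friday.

I first need to decide whether the cells or the suspension set this plateau. The free beads don't settle that. A single incubation can stall well below capacity, perhaps because only a small share of the beads bind well and those get used up. When that happens, the plateau climbs with dose, and I would need rounds of fresh beads to find the top.

Here the dose spans fourfold and the plateau doesn't move. Four times the beads means four times the good binders, so a shortage of them isn't what stopped the loading. The limit lies with the cells, and I have no reason to request more incubations.

I'll fit b(t) = A(1 − exp(−kt)) to the corrected counts in each replicate, sharing A across doses and letting k vary. After checking the residuals, I'll report the mean A, about 2,600 beads per cell, with a confidence interval from the replicates. I'll label it as this line's capacity for this product at 4°C and list the doses.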